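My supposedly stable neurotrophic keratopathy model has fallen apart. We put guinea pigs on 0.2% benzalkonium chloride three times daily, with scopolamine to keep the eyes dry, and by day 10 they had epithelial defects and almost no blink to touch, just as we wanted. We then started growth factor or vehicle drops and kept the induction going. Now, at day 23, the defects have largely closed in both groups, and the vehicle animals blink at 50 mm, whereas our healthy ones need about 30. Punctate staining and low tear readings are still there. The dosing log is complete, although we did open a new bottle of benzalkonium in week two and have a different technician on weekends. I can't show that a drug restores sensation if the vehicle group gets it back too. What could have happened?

Most likely this is the model's own course. On this regimen, the defects and numbness around day 10 are a passing phase, probably from acute injury. By about day 21 the defects largely close and the cornea turns hypersensitive despite continued dosing, while staining and low tears persist. A longer filament exerts less force, so blinking at 50 mm against a normal 30 means your vehicle animals have overshot into painful dry eye. The nerves may have regrown or the survivors become sensitized.

You don't need a bad bottle or a weekend lapse to explain this, though it is cheap to compare the lot, stock concentration and dilution arithmetic, and watch one dosing session. Treatment drops can also wash out the benzalkonium or lubricate the defects, so separate them by at least 30 minutes.

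To confirm, have a masked tester measure healthy and vehicle animals with the same filament, avoiding lashes and visual cues, and repeat in a week. I would expect the vehicle group to hold or climb toward 60 mm. Stain a few corneas for beta III tubulin. Regrowth with sprouting supports regeneration, while sparse fibers suggest sensitized survivors. Only if the solution checks raise doubts, assay both bottles and run four to six animals per bottle through day 28, without treatment drops. Rebound in both groups points to the biology, and rebound with only the new bottle points to the solution.

For efficacy, this model can at best show faster recovery. The crossover is not well mapped, so measure every two days from day 10 and compare time to defect closure and return of sensation, scoring overshoot separately. If you need weeks of stable numbness, use ciliary nerve transection or a trigeminal lesion, since stronger benzalkonium risks worse ulceration.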